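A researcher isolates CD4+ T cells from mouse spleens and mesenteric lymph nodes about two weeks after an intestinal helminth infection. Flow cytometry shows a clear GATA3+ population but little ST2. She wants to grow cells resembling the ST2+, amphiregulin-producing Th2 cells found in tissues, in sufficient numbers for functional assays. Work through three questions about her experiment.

**1. Why does the usual recipe of anti-CD3/CD28, IL-4 and anti-IFN-γ fall short?**

It expands GATA3+ cells that have almost no ST2 or amphiregulin. Her cells were primed in the mouse and now need a tissue signal. Adding IL-33 to that recipe helps only slightly, because anti-CD3/CD28 holds both the frequency and number of ST2+ cells below those reached without it. The mechanism is unknown. Parasite antigen also yields ST2-negative cells.

**2. How should she grow them?**

She should keep total CD4+ cells, since ST2-negative Th2 cells can become positive. Each well of an uncoated 12-well plate receives 1.2 mL at 0.5 million cells/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. On day 0 she adds 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, then cultures for five days without activating antibodies, IL-4 or anti-IFN-γ.

Adding both IL-25 and TSLP at 25 ng/mL each raises yield, although the product is less well characterized. Either alone adds nothing. She should retain normal arginine, about 1.1 mM, and avoid rapamycin and polyamine synthesis inhibitors, which impair development.

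**3. How should she verify and describe the product?**

She should compare absolute GATA3+ST2+FOXP3− counts with IL-2-only and anti-CD3/CD28 controls. Roughly half of IL-4-expressing cells should be ST2+, and most should stain for amphiregulin after PMA/ionomycin. Secreted amphiregulin is more telling, because IL-2-only cells can stain positive yet release essentially none. CCR8 should rise, with KLRG1 on a subset. The mixed cultures need enrichment before bulk metabolic assays, and the TSLP receptor can replace GATA3 staining in live-cell comparisons.

She should call the cells tissue-resident-like, since they express less CCR8 than tissue cells and residence is unproven. Support comes only from Heligmosomoides polygyrus infection, and cells from uninfected mice barely respond. IL-7 and antibody pulses shorter than three days remain untested.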